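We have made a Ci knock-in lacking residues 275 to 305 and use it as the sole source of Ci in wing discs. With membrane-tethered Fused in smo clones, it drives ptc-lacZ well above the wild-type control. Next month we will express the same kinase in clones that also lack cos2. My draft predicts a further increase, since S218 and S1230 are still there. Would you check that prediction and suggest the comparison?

List the sites you removed first. This deletion takes out S286/T294, so predict a decrease, or at best no change, when Fu is added without Cos2. Intact Ci rises strongly there, but retaining S218 and S1230 does not ensure that, and neither does hyperactivity with Cos2 present.

Compare smo cos2 clones with and without Fu, alongside dose-matched wild-type Ci. Normalize ptc-lacZ to wild-type borders from the same experiment, subtract the baseline, and test two-sided. Evidence for blaming these two residues alone is thin, so confirm with alanine substitutions.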